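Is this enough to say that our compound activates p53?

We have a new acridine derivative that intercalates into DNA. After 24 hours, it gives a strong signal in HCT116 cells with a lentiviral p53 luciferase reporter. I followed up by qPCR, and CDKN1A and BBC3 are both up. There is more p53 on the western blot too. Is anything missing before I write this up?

Best answer: You are missing the same experiment in cells without p53. Some intercalators evict histones, which can switch on both the reporter and endogenous targets independently of p53. Your assays could agree for that reason, and p53 can accumulate without driving either.

Pool matched knockout clones and verify protein loss after treatment, since untreated cells contain little p53. Repeat the luciferase and qPCR in both genotypes at closely spaced doses, as the peak can be narrow. Include etoposide, which should activate the reporter only in wild-type cells, and CBL0137, which should work in both. Doxorubicin damages DNA and chromatin, so it cannot separate the explanations.

Normalize luminescence to cell number, check that knockout readings exceed background, and report both treated/vehicle and treated minus vehicle, because knockout can greatly lower the baseline.

If induction disappears, it is p53-dependent. If it persists, there is an independent component, and you should assay histone loss alongside DNA damage. Labs have had mixed results here, so let your own comparison decide. Until then, write "p53 dependence untested."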